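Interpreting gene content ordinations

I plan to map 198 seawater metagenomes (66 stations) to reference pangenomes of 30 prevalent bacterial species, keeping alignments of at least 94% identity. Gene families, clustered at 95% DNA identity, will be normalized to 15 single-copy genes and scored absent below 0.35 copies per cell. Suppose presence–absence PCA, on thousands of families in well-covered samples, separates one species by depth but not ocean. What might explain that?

I start by asking what differs between shallow and deep samples besides this species' genes. Its abundance probably does, and low coverage can make present genes look absent. But these samples are well covered, and a gene carried by most cells would have to fall to about a third of its expected coverage to be missed. Sampling noise is unlikely to do that consistently across many families.

Does the normalisation cancel everything else? It removes overall abundance, but conserved single-copy genes could recruit reads from a relative confined to one depth, inflating the denominator. To erase typical single-copy genes, that relative would have to contribute nearly twice as many marker reads as the target, all at 94% identity or better. Smaller contributions would shift mainly borderline families. I consider wholesale distortion unlikely, and it would be easy to spot because ordinary core genes would fall well below one copy per cell at that depth.

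Then I wonder about clustering at 95%. Divergent versions of one gene can become separate families, so some apparent gains and losses may be allele replacements. Yet the same catalogue is applied to every sample, and the cutoff knows nothing about depth. It can change the number of distinguishing families, but those variants sort by depth only if the populations really differ. This limits what I would say about an individual missing function while leaving the separation meaningful.

My reading is that this species contains depth-associated populations, probably ecotypes, with different gene repertoires. Light, temperature and nutrients change sharply over a few hundred metres, and stratification limits vertical mixing, while currents connect similar layers across oceans. The same depth in distant basins can therefore favour similar genes. I would examine the families loading on that axis for light-related functions, nutrient transport and carbon use, treating ocean differences as weaker on these axes, though not necessarily absent.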